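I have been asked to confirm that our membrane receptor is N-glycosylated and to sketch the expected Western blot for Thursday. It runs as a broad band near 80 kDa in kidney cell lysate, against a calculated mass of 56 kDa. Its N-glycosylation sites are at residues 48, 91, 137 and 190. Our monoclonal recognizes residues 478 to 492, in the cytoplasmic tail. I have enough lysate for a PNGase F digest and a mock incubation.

Before I draw anything, I should ask whether the antibody will still see the digested protein. PNGase F turns each glycosylated asparagine into a negatively charged aspartate. When such a site lies within or beside a monoclonal's linear epitope, the lane can go blank, even if the antibody has no need of the sugar.

Our epitope begins at residue 478, almost 300 residues past the last site and on the other side of the membrane. The enzyme will leave that stretch unchanged, so the ordinary prediction holds.

I will denature the lysate, split it, incubate the halves with and without enzyme, and load equal amounts. My sketch will show the broad 80 kDa band in the mock lane and a solid, sharper band near 56 kDa in the digested lane, perhaps a little higher if other modifications remain. I will check loading and transfer with our routine total-protein stain and probe with the monoclonal we already have. If the band drops, I will report that the receptor is N-glycosylated.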